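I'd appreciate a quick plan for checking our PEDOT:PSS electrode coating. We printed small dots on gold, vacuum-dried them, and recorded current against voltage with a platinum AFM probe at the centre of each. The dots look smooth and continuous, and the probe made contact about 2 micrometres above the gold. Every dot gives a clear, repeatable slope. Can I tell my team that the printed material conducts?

Curves like yours come from charge flowing between the probe and the gold. When those are less than about 20 nm apart, leakage can produce a slope even through an insulator. Your separation is a hundred times greater, so the ordinary interpretation holds.

Fit dI/dV around zero for each dot. Because labs report differing backgrounds, check your noise with the probe lifted. If the slopes stand well clear of it, tell your team that the material conducts. No height calibration is needed, although these slopes alone will not give an absolute conductivity.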